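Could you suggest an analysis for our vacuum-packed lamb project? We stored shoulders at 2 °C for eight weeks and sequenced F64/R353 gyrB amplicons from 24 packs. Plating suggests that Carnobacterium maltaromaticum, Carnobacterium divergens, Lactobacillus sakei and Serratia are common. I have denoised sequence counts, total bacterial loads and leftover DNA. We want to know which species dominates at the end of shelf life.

Carnobacterium amplified with F64/R353 is the combination to watch, because about 70–95% of its reads will come from the paralogue parE. Counting gyrB alone would cut its counts roughly 3- to 20-fold. L. sakei would lose only about a third of its reads and Serratia none, so you could name the wrong dominant species.

1. Collect both genes from several genomes of each expected species, trim them to the amplicon, and label each by gene and species.
2. Assign your sequences against the combined set. Derive cutoffs from reference distances, since a fixed 98% can reject genuine strains.
3. Rank species by their gyrB plus parE reads, divided by all reads of either gene in that pack. Leave these sums unhalved.
4. Confirm that each species has a similar parE share from pack to pack.
5. Sequence a mock community, and run species-specific qPCR on some leftover DNA. Multiply each proportion by total load, regress against qPCR on log scales, and inspect residuals by species.

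The estimates are semiquantitative, so let qPCR settle any close ranking.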